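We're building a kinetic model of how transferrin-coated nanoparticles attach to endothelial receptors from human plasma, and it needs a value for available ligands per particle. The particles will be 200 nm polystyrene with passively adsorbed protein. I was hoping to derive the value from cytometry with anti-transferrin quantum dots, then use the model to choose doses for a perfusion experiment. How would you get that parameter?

Most people would stain washed particles in buffer, but that overpredicts this probe's binding in 50% plasma roughly five- to twentyfold, even with free transferrin removed. Run titrations in buffer and 50% transferrin-depleted plasma, agitating for an hour at 37 °C. Compare blank-corrected plateaus, unwashed and at matched particle concentration. Investigate the drop by adding plasma only before staining, for epitope loss or lasting coverage, and only after, for optical effects or probe loss. Both plateaus describe antibody binding, so fit your parameter to receptor binding measured directly in plasma, and choose doses from that.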